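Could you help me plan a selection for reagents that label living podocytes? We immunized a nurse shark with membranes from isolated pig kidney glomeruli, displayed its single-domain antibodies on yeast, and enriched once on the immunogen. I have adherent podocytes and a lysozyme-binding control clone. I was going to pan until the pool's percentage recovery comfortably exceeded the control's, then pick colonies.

Start by making plates of podocyte matrix. Your immunogen probably included glomerular basement membrane, and cultured podocytes lay down matrix, so clones that never touch a cell could beat your control. Plastic or collagen would offer too few of their antigens to remove them.

Culture 90% confluent podocytes for 4–6 days with a tolerated dose of 500 kDa dextran sulfate. Strip the cells briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinse well, and verify that matrix remains.

From round one onward, rock the yeast on blocked matrix, then move the unbound fraction and two washes onto blocked live podocytes. Allow two hours for each incubation, at 4°C in PBS with 1% BSA. Wash the cells three times and regrow what stays.

Count the fraction of applied yeast that each surface retains. Pick colonies once the cell fraction far exceeds the matrix fraction and clearly beats your control, then retest them on both surfaces. I am extrapolating from limited lamprey work, so check whether your pool binds matrix above background.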